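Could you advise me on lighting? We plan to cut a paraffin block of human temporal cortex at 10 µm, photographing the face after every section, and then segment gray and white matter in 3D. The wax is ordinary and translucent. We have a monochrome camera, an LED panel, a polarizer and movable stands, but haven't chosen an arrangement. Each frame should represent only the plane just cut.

You are asking one arrangement to do two jobs: exclude what lies below a surface, and distinguish what lies in it. Perfecting the first can cost you the second, since the light that belongs most strictly to a surface may say more about its finish than its composition.

Here, face-on photographs would include buried cortex. The tempting cure is to put lamp and camera on opposite sides at Brewster's angle, about 57° from the normal, and pass only s-polarized light. That isolates the cut face, but gives faint anatomy under strong knife lines, probably because the wax's mirror reflection swamps light from the tissue. You would have little to segment.

Use that geometry only as your starting point, with broad, even light and the block's long axis horizontal. Expose both gray and white matter. Leaving the camera and polarizer alone, raise the panel a few degrees and aim it down at the block. There is no established offset, so photograph the same face at several. Weak anatomy with heavy stripes means you are too close, and visible buried tissue means you have gone too far. Choose the best contrast with negligible show-through, accepting some stripes. Then lock the stands and identify gray and white matter by anatomy, because moving the light can reverse which is brighter.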